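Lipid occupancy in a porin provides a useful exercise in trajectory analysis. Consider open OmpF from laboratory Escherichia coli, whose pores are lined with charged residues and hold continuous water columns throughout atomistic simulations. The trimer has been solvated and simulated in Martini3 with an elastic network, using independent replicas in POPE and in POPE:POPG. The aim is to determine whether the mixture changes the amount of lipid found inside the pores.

Define one counting volume relative to each barrel and apply it identically in both membranes. A volume that extends through the wall will include surrounding lipids, which can easily outnumber those inside. After alignment and equilibration, record water, headgroup beads, tail beads and distinct lipid molecules in every frame. Average over the three pores to obtain one value per replica, and compare the membranes using the variation among replicas.

Some channels require a further set of simulations with water kept out of the cavity. That need arises when the state of interest dewets atomistically but remains wet in the coarse-grained model, since lipid entry and its sensitivity to composition may then belong to the wrong state. Open OmpF keeps its water in atomistic simulations, as its charged lining would suggest. The normally solvated systems therefore represent the intended state, and no dry condition is needed.

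Report the difference directly. If an atomistic comparison is wanted, multiply lipid bead counts by about four to estimate heavy atoms.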